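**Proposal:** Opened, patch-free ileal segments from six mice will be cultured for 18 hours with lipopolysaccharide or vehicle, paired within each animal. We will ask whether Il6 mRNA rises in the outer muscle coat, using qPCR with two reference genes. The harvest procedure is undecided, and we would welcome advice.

**Review:** I considered whether anything needed would stay behind in the wells. Partial recovery distorts a measurement when the abandoned material belongs to the thing being described and differs from what is kept. Ileum does shed villi overnight, and they can contain a transcriptional response that is undetectable in the remaining wall. A claim about the whole explant would be vulnerable.

Your claim, though, concerns the outer muscle coat, and villi contain none of that layer. However strongly they respond, their transcripts are outside the quantity you want. Any signal they send to the muscle during culture will already have acted by harvest.

Lift out the segments as usual, peel off the muscle coat in cold PBS, and homogenize it immediately in lysis buffer. The medium can be discarded.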